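When an edited bacterial defence system stops working, a hasty reader blames the edit. But its plasmid can emerge from an ordinary cloning strain with unrelated damage, possibly because working copies harm that host. Recovering it in a tolerant strain avoids this.

Likewise, repressing a bacterial gene for using the only available food can slow growth less when begun at inoculation than when begun in growing cultures. Weakly repressed cells may take over, without any mutation. In both cases, growth seems to favour whatever escapes the intended alteration.

**Exercise**

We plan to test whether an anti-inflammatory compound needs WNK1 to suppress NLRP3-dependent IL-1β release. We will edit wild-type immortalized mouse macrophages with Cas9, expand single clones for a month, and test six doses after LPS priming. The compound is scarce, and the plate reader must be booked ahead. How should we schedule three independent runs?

**Solution**

The alteration precedes a long expansion, which lets unaffected cells replace burdened ones. The macrophage line corresponds to the intolerant host, and cells keeping a Wnk1 allele to the weakly repressed bacteria. WNK1 restrains NLRP3, so nulls probably die by pyroptosis. The booked dates would probably arrive with no nulls to test, and heterozygotes cannot substitute, because one allele still restrains the pathway.

Stable Wnk1 knockout appears to be selected against in immortalized macrophages with a working inflammasome. Tolerant hosts exist, namely lines lacking NLRP3, ASC or caspase-1, but they would abolish this readout. Borrow the second remedy and impose the change late. Immortalize macrophages from floxed Wnk1 mice carrying CreERT2, and expand them undeleted. Titrate 4-hydroxytamoxifen by immunoblot before booking. Then schedule three separate 48-hour deletions, assaying each promptly beside treated controls, without cloning.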